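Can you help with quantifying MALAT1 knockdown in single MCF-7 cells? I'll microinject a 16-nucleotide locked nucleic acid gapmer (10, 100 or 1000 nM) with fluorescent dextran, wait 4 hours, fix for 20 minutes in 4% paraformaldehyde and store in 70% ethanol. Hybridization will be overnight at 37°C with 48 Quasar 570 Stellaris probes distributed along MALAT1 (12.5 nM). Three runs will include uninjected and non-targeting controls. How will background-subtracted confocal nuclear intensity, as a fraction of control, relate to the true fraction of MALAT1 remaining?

The gapmer and the detection probes bind the same RNA, and a locked nucleic acid duplex could well survive fixation and hybridization at 37°C. That raises the question of whether an intact transcript could look dim simply because a gapmer is sitting on it. However, a 16-nucleotide site can overlap at most two of your roughly 20-nucleotide probes. Even with every transcript occupied, you would lose about 2 of 48 probes, or roughly 4% of the signal, and none if the site falls between probes. That is small beside normal cell-to-cell variation and could not mimic substantial knockdown.

Your normalized intensity should therefore track the fraction of MALAT1 remaining approximately one to one. A nucleus at 30% of control has about 30% of the average control amount. MALAT1 is abundant and nuclear, and RNase H cleavage leaves unprotected ends that nuclear exonucleases attack, so the probe sites disappear as the cut RNA is degraded.

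To quantify it, identify injected cells by their dextran, outline nuclei with a DNA stain, and sum the Quasar 570 intensity through a z-stack covering each nucleus. Keep acquisition settings fixed within each run, with the brightest control speckles below saturation. Subtract background, then divide by the mean of the non-targeting cells from the same run. Comparing those with the uninjected cells will show whether injection itself changes MALAT1.

Individual cells start with different amounts, so show the single-cell distribution at each dose and use the three run means as your replicates. You should see the remaining fraction fall with increasing gapmer concentration, possibly reaching a plateau, and you can report one minus that fraction as the knockdown at four hours.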